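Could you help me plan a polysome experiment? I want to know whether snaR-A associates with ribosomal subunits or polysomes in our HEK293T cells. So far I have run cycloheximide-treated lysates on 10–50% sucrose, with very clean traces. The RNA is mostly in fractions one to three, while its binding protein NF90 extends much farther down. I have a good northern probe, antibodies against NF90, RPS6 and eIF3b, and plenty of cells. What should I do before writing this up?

A gradient shows only the complexes that survive lysis and centrifugation, and a fragile one may need far more cross-linking than polysome protocols normally provide. Your RNA's separation from NF90 hints at such a loss. A spin of about 16 hours will resolve the light particles enough to check that separation.

Plan around 2% formaldehyde followed by sonication. That condition was worked out for a single RNA in a single line, so run 0, 0.5, 1, 2 and 3% in parallel.

1. Grow two 15 cm dishes per dose to 80% confluence. Give them 100 µg/mL cycloheximide for 5 minutes, and include it thereafter.
2. Rock for 10 minutes at room temperature in serum-free medium with methanol-free formaldehyde. Add glycine to 100 mM, harvest promptly and wash in cold PBS.
3. Suspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
4. Sonicate on ice with a microtip for five 10-second pulses at roughly 30% output. Fixed cells need this, and their polysomes will survive.
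5. Microcentrifuge cold for 10 minutes, filter at 0.45 µm and run your usual gradient.
6. Combine 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour at 42°C and another at 55°C, then purify RNA. Heat separate immunoblot aliquots at 95°C for 15 minutes.
7. Locate 40S using RPS6, and divide snaR-A there and in heavier fractions by its total. Take the plateau dose, or the highest that lyses well, even though the peaks broaden.

NF90 should now track the RNA, eIF3b should stay concentrated at 40S, and an unrelated small RNA should remain light. Finally, pull down aptamer-tagged snaR-A from unfixed cells beside an aptamer-only control and blot for RPS6. Describe the result as comigration, since fixation cannot give you absolute occupancy.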